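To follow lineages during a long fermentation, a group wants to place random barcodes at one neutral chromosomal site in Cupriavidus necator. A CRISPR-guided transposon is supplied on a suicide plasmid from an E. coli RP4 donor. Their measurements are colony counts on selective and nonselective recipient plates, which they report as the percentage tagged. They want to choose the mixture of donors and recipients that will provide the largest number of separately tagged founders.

A founder must receive DNA, integrate it and remain alive. Let N be the viable recipient count after a donor-free incubation, V the count after mating, and E the tagged count. Survival is S = V/N and the tagged fraction is F = E/V. Therefore:

E = N × S × F.

Reporting F alone discards S. To see why that matters, take a simplified model in which recipients experience a Poisson number of matings with mean m, each carrying a probability d of death. The chance of at least one mating, 1 − exp(−m), levels off as donors increase, while survival, exp(−dm), keeps falling. Yield can thus decline while F stays high. This killing is lethal zygosis.

Ordinary suicide plasmids leave repeat matings unchecked. Entry exclusion suppresses them after the first successful delivery, preserving S. The procedure follows from this.

1. Protection must arise in the recipient, so put trbK on the transferred DNA with a promoter and ribosome-binding site active there. This gene matches RP4, and other transfer systems require their own exclusion genes.

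2. Placement within the transposon is established, but leaves trbK in the lineages, potentially affecting fitness and future matings. Since barcodes should be neutral, compare it with backbone placement, whose presumably temporary protection is unverified.

3. Destroyed DNA gives exposure without protection. Methylate or remove recipient restriction sites and avoid native CRISPR targets.

4. To isolate the effect of donor dose, fix recipient input and time, then test plasmids with and without trbK at 1:1, 10:1 and the planned ratio, each in triplicate.

5. Counterselect donors, measure N, V and E, and maximise E. A donor-dependent fall in S that trbK reverses indicates lethal zygosis. Remaining losses call for fewer donors or shorter contact.

6. Once S is stable, raise F by tuning transposase expression, and verify the gain by counting distinct barcodes.

Protection cannot be assumed in Cupriavidus or above 10:1, so these counts must decide. If S is already near one, there is little to recover.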